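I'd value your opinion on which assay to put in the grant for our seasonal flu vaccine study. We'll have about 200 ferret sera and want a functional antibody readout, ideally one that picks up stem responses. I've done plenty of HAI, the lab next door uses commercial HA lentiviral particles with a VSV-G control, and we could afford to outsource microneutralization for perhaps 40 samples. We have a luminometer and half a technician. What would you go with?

I'd make HA pseudotype neutralization the main functional assay for all 200 sera, run HAI alongside it, and outsource microneutralization on 40 as confirmation. Pseudotypes are sensitive to stem antibodies, which HAI misses, and with a luminometer and experienced neighbors, the work is realistic for half a technician. HAI gives reviewers a familiar benchmark at little extra cost.

Neutralization of a vaccine-matched pseudotype won't by itself demonstrate a stem response, because head antibodies usually dominate. Include particles with a head the ferrets haven't seen, ideally a chimeric HA such as cH6/1, or H5 as a group 1 surrogate. H3 stem responses need a separate group 2 reagent. Check availability before naming these, and choose a mismatched neuraminidase where possible, since NA antibodies can contribute to inhibition.

I'd limit the panel to one matched HA and one stem reporter, with a control envelope checked at the highest serum concentrations. Ask for RdPro, a modified RD114 envelope, because ferret sera can neutralize VSV-G nonspecifically even after RDE and heating, so good sera could fail your neighbors' control.

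Eight threefold dilutions from 1:40 in duplicate fit five sera per 96-well plate with controls, so allow 40 plates per HA plus 25% for setup and repeats. Budget three to four months, and get a single-lot quote now, as particles and substrate will dominate the cost. Treat sera with RDE, heat inactivate thoroughly, and pair them with pre-bleeds, because ferret serum inhibitors and residual enzyme can both mimic neutralization. A dozen sera piloted next door would make useful preliminary data and show whether your control stays flat, in which case either envelope is fine. If you can only get VSV-G and it is inhibited, judge specificity from the pre-bleeds.

Choose the 40 microneutralization samples to span groups and titers, including some that are HAI negative but pseudotype positive. Expect lower titers with live virus, and ask for a format that keeps serum present throughout, which helps detect stem activity.

Conventional seasonal vaccines often induce little stem antibody, so make that a secondary endpoint unless yours is designed to. If the particles prove too expensive, use HAI plus a stabilized stem ELISA on everything and retain the outsourced subset, accepting that your stem readout then measures binding.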